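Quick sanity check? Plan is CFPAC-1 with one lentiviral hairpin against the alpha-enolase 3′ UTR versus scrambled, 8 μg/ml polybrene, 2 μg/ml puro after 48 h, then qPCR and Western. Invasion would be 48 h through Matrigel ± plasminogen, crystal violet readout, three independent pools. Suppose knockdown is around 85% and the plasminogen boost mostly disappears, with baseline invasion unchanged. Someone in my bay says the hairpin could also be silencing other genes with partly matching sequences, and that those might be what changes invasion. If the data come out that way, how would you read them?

I start with what an off-target effect would have to do. Hairpins do repress partly matching transcripts through their seed sequence, and neither a scrambled control nor three pools tests that, since every knockdown pool carries the same seed. But here the unintended target would have to remove most of the plasminogen response while leaving ordinary invasion alone. Hits on growth, adhesion or motility would generally lower both. That leaves a fairly small set of genes, such as urokinase, its receptor or another plasminogen receptor, and the usually modest seed repression would need to be strong enough to disable the pathway. I can't exclude that, but it would be quite a coincidence beside an 85% loss of a known plasminogen-binding protein that predicts this very pattern.

I also wonder whether losing a glycolytic enzyme simply leaves fewer or more sluggish cells for crystal violet to stain. Enolase is abundant, though, and the remainder may well support adequate flux. More to the point, a deficit large enough to erase the boost should also show without plasminogen. As long as baseline invasion sits clearly above the stained blank, its being unchanged makes this explanation weak. Polybrene and puromycin are shared with the scrambled cells, so they don't explain the difference.

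I would read the data as showing that alpha-enolase is most likely needed for most of the plasminogen-stimulated invasion in CFPAC-1, and is not limiting for basal invasion at this depth of knockdown. That fits its surface receptor role, although this experiment doesn't measure binding. I'd go ahead as planned. Before publishing a firm causal claim, I'd add back the coding sequence without its 3′ UTR, which escapes your hairpin and answers your neighbour directly, and I would expect the boost to return.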